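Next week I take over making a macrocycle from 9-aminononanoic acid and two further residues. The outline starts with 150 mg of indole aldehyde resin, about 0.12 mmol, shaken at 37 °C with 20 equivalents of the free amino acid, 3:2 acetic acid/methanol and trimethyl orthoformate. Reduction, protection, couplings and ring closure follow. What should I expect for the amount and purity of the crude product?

The first step caps the amount, and it depends on a water trap that is also an electrophile. Whenever a helper can react with the species it is supposed to bring together, it may suppress the reaction it was added to promote. On a solid support, no later step makes up for chains that were never attached.

Orthoformate is that helper here, and it might take some amine out of play or convert aldehyde sites to acetal. The reason remains open, but I should anticipate only about a third of the loading that sieves would give. That is a rough guide from sparse evidence, and doesn't tell me an absolute yield. A C9 linker with two residues usually cyclizes to over 50% crude purity, so I could get a respectable chromatogram with very little material, and waste time troubleshooting the cleavage.

I'll amend the outline. The free amino acid and acidic solvent can stay, but abundant 3 Å sieves should roughly triple the loading. I'll combine the resin, 5 g of beads and 5 mL of anhydrous methanol, add the amino acid dissolved in 7.5 mL of acetic acid, and shake horizontally for 18 hours at 37 °C. The sieves must come out before reduction, so I'll decant and rinse them with the supernatant. The suspension then gets 30 equivalents of NaBH3CN for 18 hours at room temperature, vented in the hood, with the liquids kept as cyanide waste. I'll forecast the amount from Fmoc release on the protected, dust-free resin.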